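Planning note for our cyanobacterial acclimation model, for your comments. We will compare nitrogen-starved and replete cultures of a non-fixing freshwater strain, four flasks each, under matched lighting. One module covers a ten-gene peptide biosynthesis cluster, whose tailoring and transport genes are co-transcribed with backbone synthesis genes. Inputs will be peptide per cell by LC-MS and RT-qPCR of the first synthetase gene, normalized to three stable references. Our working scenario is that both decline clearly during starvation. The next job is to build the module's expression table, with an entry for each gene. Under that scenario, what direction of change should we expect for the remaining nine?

Can the first gene speak for the other nine? It can if they share one transcript that is made and degraded as a unit. Do I trust the measurements? Largely, yes. Matched lighting, four flasks and three stable references cover the ordinary problems. Starved cultures bleach and shade themselves less, so their cells see more light. That could affect promoter use, but your scenario already fixes the first gene's direction.

What cluster is this? Ten genes in a non-fixing freshwater strain suggest the microcystin cluster of Microcystis. It has two divergent operons, and the longer one has internal transcription starts, including ahead of tailoring and transport genes. So being co-transcribed does not force these genes to change together. Segments of a long message can also decay at different rates.

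Would starvation separate them? It plausibly could. The cell is actively redirecting transcription as its nitrogen runs out. The nitrogen regulator NtcA binds the central promoter region, while internal promoters need not respond alike. Downstream transcripts could hold steady or rise as the main message falls.

Does the peptide decline settle it? No. Scarce amino acids or less synthetase would lower the peptide whatever the tailoring and transport transcripts did. Neither input reports on them.

I would therefore enter the remaining backbone genes as probably down, marked as inferred. I would enter the tailoring and transport genes as direction unresolved, with unchanged or increased expression a real possibility. I am moderately confident about the backbone, and more confident that nine downward entries would overstate what you know. Before fixing those signs, run RT-qPCR for the tailoring and transport genes on the same cDNA.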